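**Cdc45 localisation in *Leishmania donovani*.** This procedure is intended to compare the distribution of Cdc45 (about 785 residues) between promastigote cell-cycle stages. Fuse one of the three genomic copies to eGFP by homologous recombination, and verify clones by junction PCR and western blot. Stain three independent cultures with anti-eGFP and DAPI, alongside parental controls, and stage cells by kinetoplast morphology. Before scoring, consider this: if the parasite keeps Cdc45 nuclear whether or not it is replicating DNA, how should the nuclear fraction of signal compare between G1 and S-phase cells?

Let's start with what we borrow from yeast and mammalian imaging. We need a distinct nucleus, a tag that leaves transport alone, and a way to recognise stage. Leishmania keeps its nuclear envelope throughout division, and although DAPI also stains the kinetoplast, we can distinguish that and exclude it from the nuclear mask. Kinetoplast replication roughly accompanies nuclear S phase, so morphology gives workable staging. A few misassigned cells wouldn't create a difference between equal fractions.

Could eGFP change the transport? We are adding 27 kDa to a protein of roughly 87 kDa, which is already too large for efficient passive passage through nuclear pores. The tag would therefore have to mask a targeting signal or disrupt a partner, and do so differently between stages to create a false shift. That is possible, but nothing here suggests it. Endogenous tagging limits overexpression, and the western checks for free eGFP, which would add cytoplasmic signal.

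So we expect the nuclear fraction to be high and about equal in G1 and S phase, after subtracting parental background. Total brightness may rise, and the signal may become more punctate as Cdc45 joins replication forks, but neither requires a change in the proportion inside the nucleus.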